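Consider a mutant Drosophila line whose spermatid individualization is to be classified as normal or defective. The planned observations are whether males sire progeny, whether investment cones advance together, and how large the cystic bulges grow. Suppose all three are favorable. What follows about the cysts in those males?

Begin with what a cyst must accomplish. Each of its 64 spermatids must gain its own membrane and lose its surplus cytoplasm. Successful and failed cysts can occupy one testis, so the quantity of interest is the fraction that fail.

Siring progeny establishes only that some sperm work. Cones and bulges show the process under way, without showing its finished product. Indeed, all three signs can be favorable when about half the cysts are defective. That combination comes from a single mutant, and neither its frequency nor the reason the cones look normal is known. The procedure follows from this gap.

1. Many defects do disturb the machinery, so screen first with phalloidin for cones and active DRICE for bulges. Bulges can exist without that signal, so outline them with AXO49 if it is missing. Scattered cones and small or absent bulges and waste bags indicate a defect.
2. A pass settles nothing, so inspect the product by electron microscopy. Take at least two to three testes each from the line and a matched control. Males raised at 25°C and aged two to four days serve well.
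3. Shared cytoplasm is normal early on, so count only central cysts with differentiated mitochondrial derivatives.
4. Enclosure does not guarantee clearance, so calculate two fractions: cysts with failed enclosure divided by cysts scored, and cysts with retained cytoplasm divided by cysts scored.
5. Delayed cysts and those cut ahead of their cones can inflate these fractions. The baseline must therefore be the control, selected and scored identically.

Classify the line as defective if either fraction is clearly above that baseline. Otherwise, state the counts and that no large defect was detected, since excluding a small one requires more males. With only the three planned observations, report fertility and cone appearance and leave the line unclassified.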